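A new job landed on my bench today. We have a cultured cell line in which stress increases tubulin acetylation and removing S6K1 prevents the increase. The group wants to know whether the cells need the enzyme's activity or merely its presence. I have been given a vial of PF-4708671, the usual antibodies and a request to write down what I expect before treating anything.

My first thought is that a binding role would survive the inhibitor, leaving acetylation unchanged. But that assumes the protein left behind is in the same state, so I should begin by listing its abundance, activity, phosphorylation and location under each treatment.

Depletion removes it altogether. Stress that suppresses mTORC1 leaves it present, inactive and dephosphorylated at Thr389. PF-4708671 leaves it present, inactive and heavily phosphorylated there, reportedly favoring the nucleus. That phosphate is the decisive difference. If acetylation relies on dephosphorylated S6K1 in the cytoplasm, the compound takes away the very form I hoped to preserve. My written prediction is therefore less acetylated tubulin, even in unstressed cells.

I will vary the dose at roughly three hours and vary the time at roughly 10 µM. Each point gets a vehicle partner, and stress gets its own dishes. From the same lysates I need three pairs of blots: phospho-Thr389 with total S6K1, phospho-S6 with total S6, and acetylated tubulin with total α-tubulin. Phospho-S6 will tell me whether the compound worked, and I must not mistake a darker Thr389 band for failure.

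For fold change, I will divide acetylated by total tubulin and then divide by the control's ratio. With drug, I am looking for phospho-S6 and acetylation to drop while phospho-Thr389 climbs. With stress, both phosphorylation signals should drop while acetylation climbs. I will run depletion and re-expression alongside, allowing for S6K2 to mask part of the loss.

The drug evidence is thin, coming from a single cancer line, so my own series must supply the magnitude. I would not extend the prediction to rapamycin, or to another S6K1 inhibitor without measuring Thr389.

Even a clean decrease leaves the group's question open, since lost catalysis or another target could explain it. I will propose dosing S6K1-deficient cells, separating nuclei from cytoplasm, and rescuing with kinase-dead, non-phosphorylatable and phosphomimetic versions. I cannot yet say how those will turn out.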